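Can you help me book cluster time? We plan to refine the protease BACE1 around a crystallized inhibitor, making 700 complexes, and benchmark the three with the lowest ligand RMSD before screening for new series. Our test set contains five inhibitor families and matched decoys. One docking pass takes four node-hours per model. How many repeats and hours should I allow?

The budget depends on the cut from 700 to three, which is made on resemblance before performance is measured. Such cuts consistently remove good candidates that look wrong, and repeating measurements on the remainder never brings them back. In bacterial sequencing, a strict caller discards some true mutations that it inexplicably labels as mixed, and rechecking only the reported sites cannot recover those lost from every isolate.

You might similarly get a precise ranking of three mediocre pockets. With class A GPCRs, low RMSD doesn't assure good screening, and a flipped pose can produce the winner. I suspect that this could apply to your protease, so budget for finding out.

Cluster the interaction fingerprints of about 25 complexes chosen on docking and protein-quality scores, regardless of pose. Take one top scorer per cluster, however small the cluster. Run three passes per model, keeping each compound's best score. Six representatives, your original three and the crystal would need 120 node-hours. Compare early enrichment by family, holding back some inhibitors to confirm any advantage over your original three.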